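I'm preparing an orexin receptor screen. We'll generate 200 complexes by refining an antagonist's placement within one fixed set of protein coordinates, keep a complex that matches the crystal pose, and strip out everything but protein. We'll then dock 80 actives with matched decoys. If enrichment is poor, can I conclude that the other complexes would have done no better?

Discarding untested candidates for looking atypical can lose real ones, as when a minimum-length rule misses tiny DNA segments carried by mobile elements. With flexible receptors, a flipped ligand can leave the best screening pocket, which is why people benchmark across interaction-fingerprint clusters, down to the singletons.

For a pose filter to lose a better pocket, however, the pockets must differ. Your protein coordinates never move, so all 200 complexes become the same receptor once stripped.

So yes, the others would perform identically, apart from random variation in docking. Keep your crystal-like complex and run the benchmark as planned.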